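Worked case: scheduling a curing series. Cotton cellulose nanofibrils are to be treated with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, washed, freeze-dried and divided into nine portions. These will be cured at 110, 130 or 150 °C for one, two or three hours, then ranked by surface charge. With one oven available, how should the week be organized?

The variable being optimized acts only after a wash. If a reagent is still removable at that point, later settings have nothing to work on and all appear equally poor. These nine portions would enter the oven nearly free of silane, inviting the false conclusion that no cure in this range works.

The timetable must therefore begin with a different reaction. Whereas pH 4 leaves mere traces after washing, pH 8 yields fibrils that keep their positive charge, probably because the silane condenses while still in suspension.

On Monday, hydrolyse the silane for two hours at pH 8, add the fibrils, recheck the pH and begin 24 hours of unheated stirring. Wash and start freeze-drying on Tuesday. On Thursday, cure a spare sample mildly, wash it with ethanol and inspect it for the aggregates this route produces. If its zeta potential is positive, run the three temperatures on Friday, withdrawing portions hourly.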